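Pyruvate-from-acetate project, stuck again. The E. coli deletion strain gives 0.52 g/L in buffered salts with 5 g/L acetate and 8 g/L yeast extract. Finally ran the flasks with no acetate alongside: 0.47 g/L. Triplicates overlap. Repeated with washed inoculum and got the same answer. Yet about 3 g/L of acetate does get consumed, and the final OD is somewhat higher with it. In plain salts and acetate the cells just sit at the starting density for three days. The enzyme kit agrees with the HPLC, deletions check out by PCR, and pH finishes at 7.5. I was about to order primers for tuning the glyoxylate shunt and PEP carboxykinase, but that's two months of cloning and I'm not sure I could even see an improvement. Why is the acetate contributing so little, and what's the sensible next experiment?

Your pyruvate is most likely coming from yeast extract, while the acetate is burned for energy and supports a little extra biomass. Alanine and serine readily give pyruvate, whereas net synthesis from acetate needs the glyoxylate shunt followed by malic enzyme or PEP carboxykinase. I'd hold the primers and change the medium first.

Replace the extract with a single 0.9 g/L dose of aspartate plus a vitamin mix including thiamine and nicotinic acid. Aspartate can start growth and production on acetate with much less background, though it may not suit your strain or product. Try 0, 0.45, 0.9 and 1.8 g/L, each with and without 5 g/L acetate, and keep the lowest dose that preserves net production.

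If growth still stalls, my first suspect is the deletions themselves. Losing both ppsA and pckA blocks gluconeogenesis, losing pta or ackA impairs growth at high acetate, and excreting pyruvate may drain scarce intermediates. Check your genotype against these, since you may need to restore a gene. Next is acetate inhibition in unadapted cells, which a lower concentration and an acetate preculture should relieve. Third is weak shunt activity, where deleting iclR is the usual first move.

To separate these, grow the strain and its parent in salts with 2 g/L acetate, 5 g/L acetate, 2 g/L acetate plus 0.5 g/L succinate, and that succinate alone. Growth only at low acetate indicates inhibition. Growth on the mixture well beyond either alone suggests a shortage of four-carbon intermediates, implicating the shunt. Failure of just the mutant on succinate too suggests blocked gluconeogenesis or an auxotrophy. If the parent also fails, check trace elements and thiamine.

Alongside, test production without growth. Harvest cells from your usual medium while they're consuming acetate, wash them, and resuspend at OD 10 in nitrogen-free buffered salts with and without 3 g/L acetate. Shake well and measure both acids at 0, 2, 4, 8 and 24 hours. The early samples matter because pyruvate can be taken up again.

If pyruvate depends on acetate in either test, you have an assay sensitive enough to justify the cloning. Consider deleting ldhA and adhE if they remain, as this may help even aerobically. If acetate disappears without product, test one aceA or maeB overexpression plasmid before attempting any fine tuning. If the result stays ambiguous, carbon-13 acetate will show directly how much reaches pyruvate.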